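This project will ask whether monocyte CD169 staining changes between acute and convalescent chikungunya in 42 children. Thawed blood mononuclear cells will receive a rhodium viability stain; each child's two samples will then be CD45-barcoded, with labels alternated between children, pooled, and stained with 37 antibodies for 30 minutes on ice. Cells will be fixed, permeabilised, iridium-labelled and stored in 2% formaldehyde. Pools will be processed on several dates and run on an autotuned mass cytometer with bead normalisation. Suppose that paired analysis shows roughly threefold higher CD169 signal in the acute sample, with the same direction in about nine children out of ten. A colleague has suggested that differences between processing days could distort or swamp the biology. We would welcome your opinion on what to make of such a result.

Let's draw one child's two samples going into one tube. From that point they share the antibody cocktail, fixation, storage and acquisition. If a particular day gives 30% brighter staining, both samples brighten together and their ratio barely moves. Bead normalisation corrects instrument drift but not staining differences, so it is the pooling that answers our colleague's concern. Day effects could blur comparisons of absolute intensity between children, but to create this result they would have to favour the acute cells within the same tube, pool after pool.

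What could still differ within a pair? The barcode does, but we alternate labels, so any label effect would favour each time point about equally. Thawing also precedes pooling, and acute cells might recover less well. However, we exclude dead cells, and modest differences in recovery are unlikely to triple the signal in roughly 38 of 42 children. Meanwhile, type I interferon strongly induces monocyte CD169, so both the direction and size fit acute viral infection.

We should read this as a real increase in monocyte CD169 during acute chikungunya relative to convalescence. We can report the within-child fold change and plot it by processing date, expecting the rise to appear across dates.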